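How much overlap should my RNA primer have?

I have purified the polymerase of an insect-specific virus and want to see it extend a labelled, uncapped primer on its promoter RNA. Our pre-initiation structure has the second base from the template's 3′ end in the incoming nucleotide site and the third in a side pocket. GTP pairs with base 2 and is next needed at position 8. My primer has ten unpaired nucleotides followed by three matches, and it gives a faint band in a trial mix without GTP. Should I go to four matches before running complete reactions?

Best answer: Go down to two. Extra matches would stabilise a free duplex, but your protein decides which bases are available, and it has tucked base 3 away. A primer reaching for that base can sit badly, extend weakly without GTP, and then fail when GTP is supplied. The likely reason is that GTP pairs with base 2 in the incoming nucleotide (+1) site and outcompetes the primer. Your faint band therefore does not validate the design.

1. Remove the primer's last nucleotide, giving a 12-mer that ends opposite base 2. Keep your 13-mer for comparison.

2. Run both in a partial mix without GTP, in that same mix plus GTP, and with all four NTPs. Keep the primer whose product lengthens. If a band disappears and nothing longer replaces it, use the shorter overlap.

3. Include a no-primer lane, using a labelled NTP so that unprimed RNA would be visible. It may be blank. An enzyme can bind a nucleotide without making detectable RNA from it, so a blank does not exclude competition.

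4. With the same labelling, try a dinucleotide complementary to bases 1 and 2. Product here shows that the enzyme is active even if a longer primer fails.

5. Check the register. Product length equals primer length plus the last position copied, minus the overlap. Omitting only GTP should give 12 + 7 − 2 = 17 nucleotides. Misincorporation may add a band about two nucleotides longer. If your template joins both promoter ends, the full mix may give two long products about ten nucleotides apart, possibly from stopping at or reading through the bound 5′ hook.

The evidence for this primer effect is narrow and qualitative, and the competition has not been measured directly, so do run both primers. Two matches suits the way your enzyme seats its template, and other polymerases may differ.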